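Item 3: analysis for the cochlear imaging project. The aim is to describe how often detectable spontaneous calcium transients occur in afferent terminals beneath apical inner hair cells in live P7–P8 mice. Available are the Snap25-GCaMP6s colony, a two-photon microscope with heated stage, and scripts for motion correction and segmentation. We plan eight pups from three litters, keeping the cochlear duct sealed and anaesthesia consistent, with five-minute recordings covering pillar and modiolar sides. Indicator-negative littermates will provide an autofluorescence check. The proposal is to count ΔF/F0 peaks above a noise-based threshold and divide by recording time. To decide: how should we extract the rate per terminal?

A rate per terminal requires both a countable event and a correctly identified terminal. GCaMP6s decays slowly enough to merge closely spaced spikes, but the stated quantity is detectable calcium transients, so peak counting is suitable and spike inference is unnecessary. The sealed duct, heated stage and consistent anaesthesia limit variation from the preparation, while negative littermates address autofluorescence. Five minutes gives a coarse estimate for quiet terminals, but is adequate for describing a distribution.

Identity is less secure. Snap25 drives expression broadly in neurons, so olivocochlear efferents can be labelled along with spiral ganglion afferents. At P7–P8, efferents synapse directly on inner hair cells and also run among the afferent endings just beneath them. A segmentation script could therefore outline an efferent bouton, or a mixture of both types, and return real calcium peaks from the wrong source. Indicator-negative animals cannot expose that error, and motion correction cannot remove it. How much it would contribute is uncertain, but unequal mixing could also create an apparent difference between pillar and modiolar sides.

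Selecting regions by the shape or frequency of their transients would be circular, and would discard silent terminals. Anatomy provides a more independent criterion. Afferent endings continue into radial fibres heading towards the habenula, whereas efferent varicosities tend to lie along thin fibres running spirally beneath the row. A short structural stack of each recorded field can show this continuity with the existing microscope, although dim fibres will leave some endings unresolved and morphology cannot establish identity conclusively.

The decision for Item 3 is to retain the proposed peak count and apply it to anatomically selected regions. Acquire the stack after each recording and, without viewing the traces, accept endings that join a radial fibre, excluding spiral, mixed or untraceable profiles. Divide each accepted terminal's count by its usable recording time, retaining zeros, and summarise by side within each of the eight pups. Report the result as detectable transients per minute in morphologically identified, putative afferent terminals.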